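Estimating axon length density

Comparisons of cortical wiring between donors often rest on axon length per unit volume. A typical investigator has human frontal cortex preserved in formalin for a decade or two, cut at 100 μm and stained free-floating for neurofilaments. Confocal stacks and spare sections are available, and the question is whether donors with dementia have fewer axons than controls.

Dividing traced length by stack volume underestimates density when only the surfaces are labeled, as can happen after a single 72-hour incubation. Such material should be restained before tracing. Reduce the autofluorescence obscuring fine axons with 18–24 hours of ultraviolet exposure. After permeabilizing and blocking, supply three successive batches of fresh primary at ordinary dilution, each for 72 hours, then two batches of secondary, each for two hours. The interior often fills in without retrieval or clearing. Quantitative validation is sparse, so confirm even signal across depth in both groups before comparing densities.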